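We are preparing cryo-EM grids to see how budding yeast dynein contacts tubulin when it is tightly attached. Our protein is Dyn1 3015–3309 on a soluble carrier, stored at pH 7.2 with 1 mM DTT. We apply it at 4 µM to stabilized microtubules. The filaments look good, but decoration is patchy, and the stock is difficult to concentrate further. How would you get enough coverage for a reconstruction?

Rebuild the protein as Dyn1 3097–3220 grafted onto the coiled coil of seryl-tRNA synthetase (SRS). The alignment of dynein's stalk helices controls its binding state, and an SRS fusion starting at 3015 behaves as the weak 89:82 register. Starting four residues later gives 85:82. Forcing more of your present protein onto the lattice could therefore give you a map of a state you did not intend.

1. Sequence the current plasmid to confirm its carrier and boundaries, whatever its label says. Keep it as a weak reference.
2. In the established mouse dynein–SRS vector, substitute an insert encoding 23 residues of SRS's outgoing helix, the 124-residue yeast domain, and 29 residues of the return helix. Add no flexible linkers. The SalI and HindIII sites can stay.
3. Express at 16 °C and move your purification to pH 8.0, which allows higher concentrations than pH 7.2.
4. Before freezing grids, pellet both proteins across a range of excess polymerized tubulin concentrations, T. Fit fraction bound = Bmax × T/(Kd + T). The graft should be near 1 µM, with your old construct roughly ninefold weaker. The weaker value is poorly defined, so rely on your own curves.
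5. Choose the grid concentration from that fit. With 4 µM protein remaining free, expect about four fifths of sites to be filled by the graft, against about a third by the weak fusion.
6. If you need to see the native stalk, also make the 3019–3309 fusion with K3077C and A3250C. Form the disulfide and remove DTT from every buffer, because this version reaches full strength only when cross-linked. To choose between the two strong designs, compare them in the same assay.
7. Check your structural interpretation against nucleotide-free whole motor domain, since the graft's strong conformation is inferred from its affinity.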